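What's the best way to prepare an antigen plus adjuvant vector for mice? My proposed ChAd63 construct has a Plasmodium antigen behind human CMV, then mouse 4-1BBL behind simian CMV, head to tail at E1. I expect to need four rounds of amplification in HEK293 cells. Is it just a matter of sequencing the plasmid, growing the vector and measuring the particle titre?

Build one vector for the antigen and another for 4-1BBL, then titrate the mixture. Your proposed arrangement can lose almost all of the upstream gene from ChAd63 in three passages, probably because the two CMV promoters recombine. Plasmid sequencing and particle counts would both miss that, and you could end up injecting hardly any antigen gene.

Include a five- to tenfold excess of the 4-1BBL vector in your titration. That can improve mouse T cell responses where equal doses don't. The ratio won't necessarily transfer between species, and a fivefold excess fails in macaques.

If both genes must travel together, my first attempt would be Ad5 with human CMV upstream, human EF1α downstream and different polyadenylation signals at E1. That combination gives a usable vector with 4-1BBL and TIP-EGFP, although EF1α may not suit a later clinical vaccine.

For any tandem version, purify virus from the batch you'll inject and digest its DNA next to the starting plasmid, releasing the upstream gene. A weaker gene fragment plus unfamiliar bands means rearrangement. Use only a batch whose pattern matches.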